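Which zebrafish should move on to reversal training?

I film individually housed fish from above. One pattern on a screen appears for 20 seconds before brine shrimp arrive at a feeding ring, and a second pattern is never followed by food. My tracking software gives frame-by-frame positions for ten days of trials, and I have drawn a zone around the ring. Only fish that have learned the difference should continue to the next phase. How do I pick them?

The standard choice is a cutoff on time in the zone, but that discards learners who don't hover. A fish can show what it knows by repeatedly darting through the zone or by reaching it sooner, and its habit may change with practice.

Export three numbers per trial: zone entries, percentage occupancy, and 20 seconds minus arrival latency. Use zeros when the fish is never in the zone, and settle on a consistent latency for fish that start there.

Within each fish, z-score those variables across all days and both patterns together. Run PCA on that fish's values with no pattern labels. Multiply each z-score by its first-component loading and add them, flipping the sign if necessary so that approach is positive.

Plot daily means for each pattern, for this score and all three originals, and report them all. Reject a fish as a nonlearner only when none shows discrimination.

The composite is borrowed from limited rodent evidence, so look at the loadings and curves yourself. Scores climbing equally for both patterns indicate general drift, such as growing boldness.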